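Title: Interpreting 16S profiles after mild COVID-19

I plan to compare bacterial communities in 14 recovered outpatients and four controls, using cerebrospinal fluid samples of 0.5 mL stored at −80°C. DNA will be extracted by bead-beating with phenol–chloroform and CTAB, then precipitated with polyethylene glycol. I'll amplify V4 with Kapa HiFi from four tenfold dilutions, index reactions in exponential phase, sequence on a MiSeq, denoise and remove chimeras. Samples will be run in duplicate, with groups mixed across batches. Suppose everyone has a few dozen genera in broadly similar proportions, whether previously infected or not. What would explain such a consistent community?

I first need to estimate how much template there is. Cerebrospinal fluid is normally sterile, including after mild COVID-19, so 0.5 mL should contain roughly zero to a handful of bacterial genomes. Beads, extraction solutions, precipitation reagents and PCR mix can together contribute roughly tens to thousands of 16S copies. Contamination only has to match the sample's contribution to distort a profile, and here it probably exceeds it greatly.

Tenfold dilutions exhaust any real template almost immediately, while the PCR reagent background stays constant. Indexing in exponential phase and denoising will faithfully preserve those contaminant sequences. Duplicates and mixed batches cannot expose a source shared by every tube.

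The likeliest explanation for a few dozen genera in similar proportions is therefore a common reagent and handling background. It would not demonstrate a resident community, or show that COVID-19 leaves one unchanged. Before using the samples, I would take sterile saline through the collection kit and full extraction, alongside no-template PCRs and a low-copy spike-in series, and measure 16S copies by qPCR. I expect the samples to match the blanks in load and composition, in which case I would report no bacterial DNA detectable above background.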